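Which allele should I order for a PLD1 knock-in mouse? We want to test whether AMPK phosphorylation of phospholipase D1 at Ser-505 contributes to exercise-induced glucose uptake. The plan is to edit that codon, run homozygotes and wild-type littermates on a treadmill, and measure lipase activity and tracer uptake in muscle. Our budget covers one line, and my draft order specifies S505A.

Change it to S505Q. Alanine there may wipe out basal lipase activity. The support for that is slim, but you would risk making a catalytically dead allele, whose failure to respond says nothing about phosphorylation.

S505Q blocks AMPK phosphorylation and keeps basal activity. In cultured muscle cells, it supports resting glucose uptake but loses most of the increase on glucose deprivation. Exercise is what your mice will test.

First assay both substitutions in mouse PLD1 beside wild type and empty vector, at matched expression. If S505Q retains normal basal activity, order that allele.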